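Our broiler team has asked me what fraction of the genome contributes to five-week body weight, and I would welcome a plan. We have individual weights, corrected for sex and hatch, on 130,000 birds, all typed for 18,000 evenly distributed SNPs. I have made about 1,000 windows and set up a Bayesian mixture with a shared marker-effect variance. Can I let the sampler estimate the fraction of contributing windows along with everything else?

A rushed answer from one short chain could understate your uncertainty, but the model you have chosen is suitable. I would worry about a fraction falsely close to one if you had hundreds of thousands of markers and only a few thousand birds. In that setting, I would obtain it from a sparser panel and hold it constant afterwards. Your birds outnumber your markers about seven to one, so that concern does not apply, and dropping SNPs would only lose information.

Use the entire panel and give the fraction a flat prior. On each pass, the sampler should draw it from a beta distribution whose parameters are one plus the number of included windows and one plus the number excluded. Leave the variance shared, because separate variances blur the distinction between an absent effect and a negligible one.

Run several chains from low and high initial fractions, discard the burn-in, and inspect the traces and effective sample sizes. Once they mix well, pool the draws and send your team the mean and a 95% credible interval.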